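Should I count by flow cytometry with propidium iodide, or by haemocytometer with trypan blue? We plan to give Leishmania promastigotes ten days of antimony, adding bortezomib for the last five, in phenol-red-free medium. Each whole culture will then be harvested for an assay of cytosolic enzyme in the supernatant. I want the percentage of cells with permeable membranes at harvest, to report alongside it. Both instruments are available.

Best answer: Phenol red background might worry people, but your medium has none.

You are staining drug-arrested cells, which is often a shortcut for judging what they can do later. That shortcut overstates success whenever the later task needs more than the stain tests. After this very regimen, promastigotes can exclude dye yet mostly fail to regrow, so staining can rank lines backwards for recovery.

For that to mislead you, however, your conclusion would have to concern recovery. Yours concerns membranes at harvest. A sealed cell that could never divide again is still correctly counted as sealed.

Either method is reasonable, and I'd choose flow cytometry because it scores thousands of small cells quickly and consistently. Set the gate with unstained and heat-killed samples, stain promptly at harvest, and report the percentage that takes up dye. You need no regrowth cultures.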